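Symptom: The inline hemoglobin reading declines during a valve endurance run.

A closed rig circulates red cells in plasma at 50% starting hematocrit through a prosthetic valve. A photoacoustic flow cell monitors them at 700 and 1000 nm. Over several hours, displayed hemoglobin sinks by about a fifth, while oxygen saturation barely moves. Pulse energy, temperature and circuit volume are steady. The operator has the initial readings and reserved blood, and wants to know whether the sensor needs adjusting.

Reporting sensor drift or hemoglobin loss could conceal that the valve rig is destroying cells. At this hematocrit, the near-infrared reading drops about one percent for each percent lysed, although the released hemoglobin keeps circulating. Steady saturation offers no reassurance, because it comes from a ratio in which the shared decline mostly cancels.

Leave the sensor's gain and alignment alone. Divide the current hemoglobin reading T by the initial reading T0. Estimate lysis as 1 − T/T0 and intact hematocrit as 50% × T/T0. Here those come to about 20% and 40%.

To refine them, completely lyse and clarify part of the reserve, then recombine it with intact reserve at known fractions up to 30%. Pass these through the same flow cell and use the fitted curve to correct your estimate, which may otherwise overstate heavy damage.

Experience with this approach is narrow, so verify it on your rig. A reduced spun hematocrit with unchanged, chemically assayed total hemoglobin supports lysis. If both are unchanged, inspect the window and acoustic coupling.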